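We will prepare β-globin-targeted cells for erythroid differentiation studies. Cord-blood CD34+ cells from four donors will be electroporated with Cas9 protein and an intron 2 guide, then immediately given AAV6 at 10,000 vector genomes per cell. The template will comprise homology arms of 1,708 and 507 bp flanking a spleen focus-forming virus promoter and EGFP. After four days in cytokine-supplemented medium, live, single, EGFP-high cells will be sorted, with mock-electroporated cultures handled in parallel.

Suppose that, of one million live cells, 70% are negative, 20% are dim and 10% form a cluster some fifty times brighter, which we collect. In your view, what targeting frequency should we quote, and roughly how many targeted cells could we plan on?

If the sorted cells proved largely untargeted, the faulty step would be equating fluorescence with insertion at β-globin. The viral promoter can drive EGFP from episomal or randomly integrated vector, and mock electroporation cannot establish where the cassette sits.

For episomes to explain the result, however, they would have to produce a separate cluster fifty times brighter than the dim cells. In cycling CD34+ cells, episomal AAV6 expression is generally weak and is being diluted by day four, which fits the dim 20%. A discrete bright population fits chromosomal integration, and the gate selects that population.

Random integration could also give bright cells, but it would need to occur in several percent of all cells to alter the estimate substantially. A rough expectation is around 1% or less, whereas a Cas9 break with matching homology arms strongly favours the intended site. It should therefore be a minor contaminant.

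The figure to quote is about 10% targeting among live cells, estimated from EGFP-high frequency and excluding the dim cells. That represents roughly 100,000 cells before sorting losses, with perhaps 50,000 to 80,000 recovered as a rough planning allowance. Most should carry at least one targeted allele, so this is a per-cell frequency. Junction PCR on sorted cells or their colonies would confirm the site, and an AAV-only culture would quantify bright background, but neither is likely to shift the estimate much.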